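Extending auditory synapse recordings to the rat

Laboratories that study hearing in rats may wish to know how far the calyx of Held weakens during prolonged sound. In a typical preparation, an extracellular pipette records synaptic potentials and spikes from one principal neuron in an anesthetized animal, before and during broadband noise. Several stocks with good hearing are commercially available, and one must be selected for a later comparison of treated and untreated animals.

Measure spontaneous firing and sound-evoked depression in a small pilot of each candidate stock, at the intended age and under the intended anesthetic. Favor the stock that supplies plenty of slowly firing cells with a clear decline.

Selecting on hearing alone overlooks the work a terminal does in silence. Continuous firing probably holds it in a depressed state, leaving sound little to add. Among mice, 129S2 × C57BL/6J hybrids have about twice the resting rate of C57BL/6J and give nearly flat responses, which makes young adult C57BL/6J the better choice in that species.

For every neuron, take the steepest rising slope of each EPSP. Divide its average over the closing 50 ms of a 400 ms burst by its average before the burst, and graph the result against resting rate. Compare treatments within slow and fast groups, after checking that treatment has not itself changed firing.

The mouse dividing line of about 20 Hz is only a starting point. The evidence is modest even in mice, so let the pilot graph show where depression fades in rats.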